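Viral entry screens are meant to reveal which cell lines admit particles bearing a given surface protein. Scores are often divided by a control thought to enter everything. Some lines resist that control, probably by blocking only its route, and their other scores are exaggerated.

Lipid measurements rely on a calibration against labelled standards. Over several days that calibration can drift, for reasons still unknown, so the first day's curve misreports later samples. Both methods go wrong by trusting a reference to behave alike in all circumstances.

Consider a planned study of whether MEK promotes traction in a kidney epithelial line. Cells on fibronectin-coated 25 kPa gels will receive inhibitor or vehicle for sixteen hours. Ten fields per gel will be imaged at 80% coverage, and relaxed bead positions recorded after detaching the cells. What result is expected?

This design also samples its reference in one circumstance, so a drug effect specific to that circumstance can pass for a general one. Vehicle traction is the reference, and coverage corresponds to cell line or day. Expect lower traction with inhibitor, inviting the claim that MEK always promotes pulling. However, limited evidence shows an unexplained, nearly threefold fall in controls at closure, which takes them below the unchanged treated cells.

The answer can therefore reverse at 100%, despite perfect matching. Cross treatment with confluence, seeding for 80% and closed sheets at equal culture age and exposure. Run all four conditions together in at least three experiments. Compare ln(treated/control) between coverages, and graph each group's absolute traction to identify which one shifts.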